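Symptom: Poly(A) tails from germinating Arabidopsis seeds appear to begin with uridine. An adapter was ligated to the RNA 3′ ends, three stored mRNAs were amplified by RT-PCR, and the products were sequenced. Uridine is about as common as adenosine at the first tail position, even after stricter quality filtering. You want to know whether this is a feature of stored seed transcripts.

Action: Prepare a different kind of library before interpreting the signal. Ligation-PCR amplicons can show abundant uridine at the tail's start where other methods find little, and refiltered reads retain their library's biases. Run ribodepleted RNA-seq on seeds of the same stage. For each transcript, collect a few dozen reads crossing the genome-checked UTR–tail junction, enough to distinguish about half from a few percent. Compare the presence, frequency and position of uridine between methods, and interpret only what agrees. Report anything unconfirmed as an amplicon observation that may be technical.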